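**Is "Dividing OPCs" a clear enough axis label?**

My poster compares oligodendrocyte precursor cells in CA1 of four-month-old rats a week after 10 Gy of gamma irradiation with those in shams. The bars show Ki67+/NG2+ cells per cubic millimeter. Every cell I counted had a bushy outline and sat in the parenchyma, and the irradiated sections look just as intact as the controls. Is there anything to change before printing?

Yes, that label claims more than your stain shows. Dividing microglia can also be bushy and NG2+ in intact parenchyma, and your treatment raises their number approximately eightfold in young adults. They may be inflating your irradiated bar.

Stain both groups for Ki67, NG2 and Iba1 together, then recount in confocal stacks. Set aside every cell whose nucleus is surrounded by Iba1, and plot the nonvascular Ki67+/NG2+/Iba1− cells as dividing presumptive OPCs. If you must print first, write "Proliferating NG2+ cells" and explain that they may include OPCs and microglia.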